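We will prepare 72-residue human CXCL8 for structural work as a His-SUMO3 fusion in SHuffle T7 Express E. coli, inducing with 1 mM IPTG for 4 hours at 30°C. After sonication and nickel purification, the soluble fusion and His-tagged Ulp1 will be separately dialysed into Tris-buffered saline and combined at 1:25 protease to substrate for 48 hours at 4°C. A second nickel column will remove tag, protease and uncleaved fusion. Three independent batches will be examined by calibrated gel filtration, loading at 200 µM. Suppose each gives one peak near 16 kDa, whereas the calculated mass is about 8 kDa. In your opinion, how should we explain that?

Your chain weighs about 8.4 kDa, so a peak near 16 kDa fits two copies. CXCL8 dimerises by pairing the first beta strands of two subunits, with a dissociation constant of roughly micromolar order, depending on conditions. Even after five- to tenfold dilution on the column, a 200 µM load should remain mostly dimeric.

One alternative is residual fusion or His-SUMO3, since gel filtration reports size rather than identity. However, both bind nickel, and they would have to escape the second column and dominate all three batches to give your single peak. That is unlikely, and an ordinary gel would expose it.

Another is a covalent dimer, because CXCL8 has four cysteines that could mispair. SHuffle supplies a disulfide isomerase, though, and scrambling usually gives a mixture of monomer, dimer and aggregates rather than one reproducible species.

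I would explain the peak as the normal noncovalent CXCL8 homodimer, about 16.8 kDa. Non-reducing SDS-PAGE should show a band near 8 kDa, and intact mass should match the monomer with two disulfides, about 4 Da below the reduced mass. Plan your structural work around the dimer at these concentrations.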